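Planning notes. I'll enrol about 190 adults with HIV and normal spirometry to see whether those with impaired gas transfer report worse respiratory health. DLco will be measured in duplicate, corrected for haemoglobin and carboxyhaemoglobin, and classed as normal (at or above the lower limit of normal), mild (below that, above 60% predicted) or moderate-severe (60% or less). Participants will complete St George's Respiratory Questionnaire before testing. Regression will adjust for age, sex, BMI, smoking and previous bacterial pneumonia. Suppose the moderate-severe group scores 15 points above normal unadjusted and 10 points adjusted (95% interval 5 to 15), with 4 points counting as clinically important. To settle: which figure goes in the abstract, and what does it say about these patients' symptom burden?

If this conclusion turned out to be wrong despite good duplicates and blood corrections, I would look first at what the regression left out. Smoking coded only as current, former or never leaves differences in lifetime exposure, which can both lower DLco and cause cough. However, all your covariates together removed 5 points. Residual confounding would have to remove another 6 to bring the estimate down to the importance threshold. Some shrinkage is plausible, so use pack-years, but that much is unlikely.

The other weak step is the breath itself. Someone symptomatic could inhale incompletely twice, giving reproducible but falsely low readings. With normal spirometry and the usual requirement for an inspired volume of about 90% of vital capacity, this should rarely push anyone from normal to 60% predicted. Completing the questionnaire first also prevents the test result from colouring the answers.

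Put the adjusted figure in the abstract: "Among adults with HIV and normal spirometry, moderate-severe diffusion impairment was associated with SGRQ scores 10 points higher (95% CI 5 to 15) than normal DLco, adjusted for age, sex, BMI, smoking and previous bacterial pneumonia." The unadjusted 15 belongs in the results table. Even the lower limit exceeds 4 points, so these patients have, on average, clinically important worse respiratory health that spirometry misses. If this is the total score, it covers activity and daily impact as well as symptoms. It does not establish that impaired gas transfer itself causes the burden.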